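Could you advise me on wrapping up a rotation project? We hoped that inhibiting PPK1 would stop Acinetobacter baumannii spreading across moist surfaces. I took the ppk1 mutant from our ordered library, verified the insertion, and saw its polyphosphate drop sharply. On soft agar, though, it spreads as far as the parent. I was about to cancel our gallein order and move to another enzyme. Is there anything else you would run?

Keep the order. You may have disrupted PPK1B, which supplies much of the polyphosphate but is dispensable for spreading. Its paralog PPK1A supports motility even though losing it barely changes the pool.

Search your genome by protein similarity and identify your insertion's target. Measure spreading and polyphosphate for each paralog's mutant, using opaque cells of matched passage. Keep mutants with normal polyphosphate, and try a double mutant if both spread normally. Labs disagree on this, so check your strain with gallein and complementation before judging the family.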